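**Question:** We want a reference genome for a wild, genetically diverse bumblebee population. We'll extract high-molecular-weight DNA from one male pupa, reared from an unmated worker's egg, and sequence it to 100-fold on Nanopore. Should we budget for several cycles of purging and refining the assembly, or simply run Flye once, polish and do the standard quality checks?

**Best answer:** People often fear that Nanopore coverage will be too thin for good contigs, but 100-fold is ample.

A diverse wild source does suggest a harder problem, in which two versions of the input split a reconstruction in ways that later deletion can't fix. With a heterozygous diploid, you might need to remove reads belonging to flagged haplotigs, reassemble until none is flagged, and select the best round.

For that to happen, though, both versions must be in the DNA you sequence. An unmated worker lays unfertilised eggs, so your male is haploid. However variable his population is, he carries one haplotype, and there are no allelic forks to remove.

Go with your second option. Assemble all your usable reads once with Flye, polish, and report the usual size, N50 and BUSCO scores.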